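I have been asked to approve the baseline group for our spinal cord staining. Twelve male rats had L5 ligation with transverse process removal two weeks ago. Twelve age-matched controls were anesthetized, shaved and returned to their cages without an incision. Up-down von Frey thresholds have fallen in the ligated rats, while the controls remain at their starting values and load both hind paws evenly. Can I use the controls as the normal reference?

The usual approach is to accept normal thresholds and weight bearing, and its flaw is that neither shows how intensely a rat reacts to forces that already hurt. That matters when controls have had sham surgery with nerve exposure and bone removal. Two weeks later, such rats can pass both checks while the operated-side paw remains hyperalgesic. Laboratories report mixed results on this, so with operated shams I would check for myself, grading responses well above threshold and comparing the change in area under the curve with that of naive rats.

These controls, however, were never cut. No muscle was retracted, no bone was removed and no nerve was exposed, so they have no surgical injury to recover from. Their stable thresholds and even stance can be read at face value.

I will approve them and run the staining comparison as planned. In the report I will call them anesthesia-only controls and explain that differences from the ligated group reflect the whole operation, including the ligation.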